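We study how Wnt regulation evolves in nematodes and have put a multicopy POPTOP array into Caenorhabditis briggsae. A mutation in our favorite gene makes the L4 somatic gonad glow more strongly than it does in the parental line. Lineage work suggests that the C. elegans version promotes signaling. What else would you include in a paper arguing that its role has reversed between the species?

Your observation could also fit a conserved role. In the C. elegans L4 gonad, POPTOP can go up when POP-1 builds up in nuclei, and animals deficient in the activator LIT-1 are two to three times brighter. Results vary even among C. elegans labs, so you must establish what happens in your species.

First, reduce lit-1 function in C. briggsae, ideally during just the day before imaging, and separately reduce sys-1. Ordinary feeding RNAi works poorly in this species, so use conditional alleles or a sensitized strain. Subtract background and divide by matched controls. If lit-1 loss adds signal, brightness cannot support a reversal.

Next, compare tagged POP-1 in mutant and parental gonadal nuclei, and measure its asymmetry between seam sisters. Score a fate as well, such as seam cell number, establishing your own baseline and its response to lit-1 loss. That evidence is indirect for the gonad.

Nuclear accumulation together with unsignaled fates would favor conservation. Argue for reversal only if localization and fate both indicate stronger signaling in the mutant.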